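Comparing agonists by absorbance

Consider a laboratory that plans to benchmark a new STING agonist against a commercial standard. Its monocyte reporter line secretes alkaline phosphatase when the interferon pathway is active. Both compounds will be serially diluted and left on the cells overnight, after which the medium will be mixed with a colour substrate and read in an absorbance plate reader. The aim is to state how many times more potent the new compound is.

Each absorbance reflects enzyme collected since dosing, so an overnight potency ratio may describe that incubation alone. The dependence can be large: in THP-1 interferon reporter cells, diABZI-3's advantage over SR-717 grows roughly 70-fold from 8 to 24 hours.

Collect early and late curves, each spanning both plateaus, in three independent experiments. Calculate R = EC50(standard) / EC50(new) at each time and test whether log R changes. If it does, quote each ratio with its hour and compare onset at equally effective doses. If it holds within error, quote one ratio for that window.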